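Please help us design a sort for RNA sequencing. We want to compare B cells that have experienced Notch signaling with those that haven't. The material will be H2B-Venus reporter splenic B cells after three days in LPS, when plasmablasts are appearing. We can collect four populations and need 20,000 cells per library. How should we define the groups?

Any split by brightness would classify a differentiating population by leftover protein. If the amount left varies with maturity, the gate sorts by maturity too, and that difference gets attributed to the pathway.

Your dim gate would be enriched for plasmablasts, making their secretory program look like a consequence of never receiving Notch signals. Even at equal division number, CD138-high cells are more often dim, possibly from faster reporter removal. Moreover, about half of marginal zone cells start dim despite high Hes1, a Notch target, and appear more primed to differentiate.

Venus thus can't certify a cell as unsignaled, even allowing for dilution. Add a far-red division dye before stimulation. Within one division peak, collect bright and dim cells from each of two narrow CD138 bins. Compare within bins, name the groups by fluorescence, and check Hes1 and Dtx1 in all four before attributing differences to Notch.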